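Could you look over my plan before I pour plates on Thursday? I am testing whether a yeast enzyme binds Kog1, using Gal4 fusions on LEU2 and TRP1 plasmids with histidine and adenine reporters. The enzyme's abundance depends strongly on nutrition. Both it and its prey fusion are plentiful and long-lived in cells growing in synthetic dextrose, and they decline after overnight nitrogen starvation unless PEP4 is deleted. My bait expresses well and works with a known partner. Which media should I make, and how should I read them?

Two-hybrid colonies form when bait and prey meet inside fed, dividing cells and switch on a gene needed for growth. Both proteins must therefore survive on the plate. When nutrients make the proteasome destroy a partner within minutes, a real interaction can read as blank, and MG-132 in the agar is worth trying.

Your enzyme is plentiful and stable in fed cells, which is the condition the plates provide. Its loss requires starvation and the vacuolar protease Pep4. A proteasome inhibitor has nothing to rescue here, so run the standard assay.

1. Make ordinary synthetic dextrose agar in three forms. Use −Leu/−Trp to check general growth, and use −Leu/−Trp/−His and −Leu/−Trp/−Ade to read the reporters individually. Requiring both together could cost you a weak signal.
2. Prepare three strains carrying the Kog1 bait. Give one your enzyme, one the known partner and one an unrelated prey.
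3. Grow them in −Leu/−Trp liquid, harvest them while they are still dividing, and set each to an OD600 of 1.
4. Make a tenfold dilution series and spot all three strains side by side on each agar.
5. Leave the plates at 30°C for three days.
6. Look at the controls first. The strains should grow about equally on −Leu/−Trp, and the known partner should clearly beat the unrelated prey under selection. If not, fix that before interpreting your enzyme.
7. Score binding if the enzyme strain outgrows the unrelated prey on the same selective plate, and note which reporters respond.

If it is positive, follow up with an independent test, such as binding of purified proteins. If it is negative with sound controls, record that this assay detected no interaction. The usual caveats, including fusion orientation, still apply, but the enzyme's turnover during starvation gives you no extra reason to doubt the result.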